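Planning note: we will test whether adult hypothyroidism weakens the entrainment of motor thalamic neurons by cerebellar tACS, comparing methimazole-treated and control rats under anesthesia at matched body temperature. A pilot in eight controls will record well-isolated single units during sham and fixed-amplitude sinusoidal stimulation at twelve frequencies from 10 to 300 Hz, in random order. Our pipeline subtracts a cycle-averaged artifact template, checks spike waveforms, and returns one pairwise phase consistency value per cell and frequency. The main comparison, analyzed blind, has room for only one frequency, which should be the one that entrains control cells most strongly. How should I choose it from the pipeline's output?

Pairwise phase consistency (PPC) measures how tightly detected spikes cluster around a single stimulus phase. It estimates the squared length of their mean phase vector, so choosing its maximum works only if high values reflect neuronal locking and low values reflect its absence.

Consider the high values first. Differences in spike count do not systematically bias PPC, random order protects against anesthetic drift, and sham reveals apparent locking from spontaneous rhythms or bursts. Template subtraction and waveform checks make it unlikely that artifacts are being counted as spikes. They cannot, however, vouch for spikes that were never detected. Losing all spikes in one tenth of the cycle gives an otherwise unmodulated cell a PPC of about 0.01, enough to compete with weak entrainment. Such losses could grow toward 300 Hz, where residual artifact enters the spike band, and sham would not reproduce them.

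Now consider the low values. A cell firing precisely at two opposite phases has a PPC near zero, because the two vectors cancel. This is plausible here, since the folded cerebellar cortex presents Purkinje cells to the field in opposing orientations. Different populations can therefore be driven on opposite half-cycles, and their effects converge through the cerebellar nuclei onto the thalamus. Rebound firing could add another peak. The balance between peaks can change with frequency, so the PPC maximum might mark the most single-peaked response while missing the strongest one. Blinding the main comparison would not repair that choice.

The pipeline's output alone therefore carries a real risk of selecting the wrong frequency, although the pilot recordings can resolve it. First, insert known spike waveforms at uniform phases into the raw stimulation traces and rerun the pipeline, excluding frequencies where uneven recovery rivals the observed modulation. Then build phase histograms and score their departure from uniformity with a measure sensitive to multiple peaks, using matched spike counts. Choose the frequency with the largest excess over sham, averaged within and then across rats, and keep that measure for the main comparison. If the histograms prove single-peaked, the PPC ranking will serve.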